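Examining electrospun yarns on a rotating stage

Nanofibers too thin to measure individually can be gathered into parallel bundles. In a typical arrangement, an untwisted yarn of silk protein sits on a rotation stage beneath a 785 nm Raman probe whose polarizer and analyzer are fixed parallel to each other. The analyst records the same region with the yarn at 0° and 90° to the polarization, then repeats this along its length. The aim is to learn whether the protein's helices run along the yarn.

A quick report based on amide I could label a well-ordered yarn as having random helices. Turning the sample from 0° to 90° weakens the 1658 cm⁻¹ scattering of axial α-helices but strengthens that of axial 3₁-helices. Where both occur, the total may barely move. This holds whether one rotates the specimen or the light.

The remedy is to follow three more helical bands through the rotation, at 1266, 1241 and 1416 cm⁻¹. Hold focus, power and exposure constant, and fit both angles together between 1150 and 1750 cm⁻¹ with one set of positions and profiles. For each peak height, form P = (I₀ − I₉₀)/(I₀ + I₉₀). The coil component at 1640 cm⁻¹ should give about zero, which checks that rotation has not altered the overall signal.

An unchanging helical amide I accompanied by reproducible changes at 1266 and 1416 cm⁻¹ points to oriented helices, likely of both forms. The 1241 cm⁻¹ band includes sheet scattering and cannot settle the matter alone. Randomness is a defensible reading only when precise measurements show none of the helical bands changing.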